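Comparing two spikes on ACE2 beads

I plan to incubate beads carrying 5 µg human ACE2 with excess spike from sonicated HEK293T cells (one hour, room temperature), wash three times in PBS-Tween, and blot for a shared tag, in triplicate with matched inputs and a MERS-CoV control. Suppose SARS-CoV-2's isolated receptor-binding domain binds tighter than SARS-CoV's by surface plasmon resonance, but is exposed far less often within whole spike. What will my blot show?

Capture by whole spike depends on both the affinity of the receptor-binding domain and its availability. To a first approximation, effective affinity is intrinsic affinity multiplied by the fraction of time exposed. As a rough illustration, a fourfold affinity advantage combined with tenfold lower exposure leaves binding about 2.5-fold weaker.

Could changing methods reverse the ranking by itself? Pull-downs track affinity best for soluble, intact proteins binding single sites below saturation. Spike is trimeric and may remain in membrane fragments, so multivalent attachment can slow its loss during washing. However, both spikes share this format, and tighter individual contacts should still favour retention. Avidity, or saturation by excess spike over an hour, would mainly compress a difference. Reversal would require a large opposing difference in dissociation kinetics, which nothing here suggests. Running the isolated domains on the same beads would check this directly.

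The readout also assumes that the tag stays with the binding domain. SARS-CoV-2 spike is partly cleaved by furin in these cells, but much of its S1 remains associated with S2. Counting both full-length and cleaved tagged bands avoids understating capture, while any S1 shedding would push the result in the same direction as reduced exposure.

The blot should therefore show both SARS spikes captured, with SARS-CoV-2 comparable to or, more likely, weaker than SARS-CoV relative to input, despite its tighter-binding isolated domain. MERS-CoV spike, which uses DPP4, should remain at background. The band ratio will be a qualitative comparison of capture rather than a ratio of dissociation constants.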